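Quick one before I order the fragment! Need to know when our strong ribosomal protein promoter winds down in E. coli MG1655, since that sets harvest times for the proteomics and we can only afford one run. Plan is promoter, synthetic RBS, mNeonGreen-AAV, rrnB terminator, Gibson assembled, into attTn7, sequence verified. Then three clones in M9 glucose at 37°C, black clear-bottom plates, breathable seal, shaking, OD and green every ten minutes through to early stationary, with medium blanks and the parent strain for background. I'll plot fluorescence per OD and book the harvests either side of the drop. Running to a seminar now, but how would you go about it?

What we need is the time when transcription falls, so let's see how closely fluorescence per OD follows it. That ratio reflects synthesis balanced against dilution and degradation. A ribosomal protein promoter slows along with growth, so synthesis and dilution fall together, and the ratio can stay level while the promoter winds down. Degradation lets the ratio fall, so we do need a tag, but it costs brightness. Which assumption about ours is untested? We are taking AAV's behaviour, known mostly from GFP on plasmids, to hold for mNeonGreen made from one chromosomal copy.

First principles won't settle that. What measurements of these reporters suggest is that mNeonGreen is especially sensitive to tagging, and AAV can erase a single-copy signal even with a strong promoter. We would risk plotting background. ASV, though nominally slow, leaves mNeonGreen measurable with a half-life of around an hour.

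I would order ASV instead, with an untagged control at attTn7. Results vary between labs and come mainly from Salmonella, so we first compare both strains with the parent and measure decay after translation arrest. We then use that rate to allow for lag when setting the harvests.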